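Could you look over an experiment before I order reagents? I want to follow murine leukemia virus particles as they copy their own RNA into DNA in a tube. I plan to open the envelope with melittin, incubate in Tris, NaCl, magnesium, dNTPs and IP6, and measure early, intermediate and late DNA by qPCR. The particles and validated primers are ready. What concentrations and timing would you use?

Your qPCR signal arises when dNTPs pass through melittin pores and reverse transcriptase copies the genome inside the core. In MLV, doing this efficiently also takes millimolar ribonucleotides. With your list, expect low yields and almost no products of around 1.5 kb.

Add neutralized ATP to 6.7 mM. CTP at that concentration also works. GTP, UTP and extra IP6 stabilize cores without restoring full synthesis, so judge conditions by the DNA made.

The other final concentrations are 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin.

Treat the particles with DNase and inactivate it. Incubate 8 µL of particles with 10 µL of 2x mix and 2 µL of water for 10 hours at 37 °C, then column-purify the DNA for qPCR. Include a tube without dNTPs to measure background and another without ATP, since the requirement is established in only one buffer system.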